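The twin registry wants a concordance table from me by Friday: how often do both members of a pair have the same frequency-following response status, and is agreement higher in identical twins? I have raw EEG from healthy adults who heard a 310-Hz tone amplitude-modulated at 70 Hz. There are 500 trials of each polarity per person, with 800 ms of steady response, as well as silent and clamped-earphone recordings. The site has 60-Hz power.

The tone was modulated, which means these twins heard 240 and 380 Hz as well as 310 Hz. A healthy person can have a detectable response at one of those sidebands and none at the carrier. If one twin shows 310 Hz and the other only 380 Hz, carrier-only scoring calls them discordant although both phase-lock. With few discordant pairs, even a couple of such errors could distort the comparison. I need sound individual classifications before I tabulate anything.

I'll commit to the frequencies now, with the files unopened. The lower sideband is four times 60 Hz, so it goes. That leaves 310 and 380 Hz, and either will qualify a person. The envelope response at 70 Hz belongs in a different column.

For each twin, I'll form a time-domain average per polarity and subtract them, because addition removes carrier and sidebands alike. The 800-ms stretch contains 248 and 304 whole cycles, so I can transform it directly without padding.

Next I need each target's power relative to the mean of 20 surrounding bins, leaving out 300 Hz and any other mains or response frequency. Assuming locally flat noise, the reference distribution is F(2, 40). Allowing 0.025 per target sets the bar at 4.05. Everyone gets this rule, whatever their sibling shows.

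Before trusting the labels, I'll run the complete rule on batches of 1,000 silent epochs to see how often it fires. I'll check both targets in the clamped recordings too, since shared leakage could manufacture agreement.

Then I can build the table, keeping a record of which frequencies passed. Sideband-only twins count as responders. For those with nothing, I'll examine noise and usable trials and write "not detected," with no claim of impairment.

Little is known about how stable sideband-only patterns are, and a missing carrier may partly be noise. I'd want repeat sessions before anyone calls that pattern inherited.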